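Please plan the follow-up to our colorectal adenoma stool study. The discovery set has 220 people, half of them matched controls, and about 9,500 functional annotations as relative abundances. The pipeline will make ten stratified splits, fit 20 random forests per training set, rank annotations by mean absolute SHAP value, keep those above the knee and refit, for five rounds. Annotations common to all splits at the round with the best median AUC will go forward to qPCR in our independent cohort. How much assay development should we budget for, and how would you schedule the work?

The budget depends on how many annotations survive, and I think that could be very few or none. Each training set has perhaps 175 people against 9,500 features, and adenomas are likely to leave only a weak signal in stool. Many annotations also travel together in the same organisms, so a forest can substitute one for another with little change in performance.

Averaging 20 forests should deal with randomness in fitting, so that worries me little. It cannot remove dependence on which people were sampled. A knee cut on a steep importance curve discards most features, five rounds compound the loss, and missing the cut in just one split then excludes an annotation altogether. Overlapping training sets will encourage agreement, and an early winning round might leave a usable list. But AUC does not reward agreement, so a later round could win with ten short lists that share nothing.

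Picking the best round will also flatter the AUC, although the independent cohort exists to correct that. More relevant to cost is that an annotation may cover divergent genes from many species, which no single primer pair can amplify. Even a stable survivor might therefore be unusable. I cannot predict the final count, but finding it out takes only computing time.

Since computing is cheap, I should also ask whether a short list would reflect the samples or our way of ranking them. Unanimity depends on stable ranks, and nothing here tests whether SHAP supplies them. Which measure is steadier cannot be worked out in advance. Limited experimental evidence on this kind of data suggests that SHAP can leave tiny or empty unanimous lists where averaged Gini importance keeps more, with much the same AUC. Other labs' results are mixed, so we need to check on our own data.

I would spend two weeks running both rankings on the same ten splits, averaging over the 20 forests and counting annotations retained in ten and in at least eight splits at each round. Provided held-out AUC is comparable and clearly above chance, the more reproducible ranking supplies the candidates. Only then would I release money, per target with conserved primer sites, allowing roughly eight weeks for development and four for the independent cohort.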